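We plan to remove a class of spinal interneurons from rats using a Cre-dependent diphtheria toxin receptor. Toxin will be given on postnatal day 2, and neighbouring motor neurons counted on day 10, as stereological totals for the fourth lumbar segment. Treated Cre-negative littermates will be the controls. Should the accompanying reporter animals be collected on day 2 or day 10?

Tissue shrinkage would distort densities, but is little threat to these total counts.

More important is that one genetic label decides what dies in a tissue that is still changing. Labels are often shared with cells that a particular inspection fails to reveal. Immunologists who count innate lymphoid cells by a Rorc reporter also collect T cells, which carry it too and escape exclusion when their own identifying receptor is dim.

If motor neurons similarly share our driver unnoticed, their direct killing would look like a need for interneurons. In these rats that is only a suspicion. In mice, however, Slc6a4-Cre (208Ito) faintly labels cortical layer 6 at birth but not a week later, and dosing at birth removes about half of its Tbr1-positive neurons, probably directly.

Thus, despite permanent recombination, an unlabelled population at the endpoint may have been a target. Choose day 2, and inspect the motor pools for even weak fluorescence. Also stain treated cords for dying cells and microglia each day through day 10, since unintended death can peak five or six days after dosing and then disappear.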